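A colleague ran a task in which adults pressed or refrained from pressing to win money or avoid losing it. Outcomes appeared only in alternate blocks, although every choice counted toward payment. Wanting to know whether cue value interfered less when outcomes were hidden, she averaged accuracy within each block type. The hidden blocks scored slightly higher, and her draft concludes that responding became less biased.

Comparing overall accuracy is the natural first move, but accuracy and Pavlovian bias can rise together. Without feedback, pressing can drop mainly for loss cues, helping nogo-to-avoid more than it hurts go-to-avoid. Though evidence is limited, she should expect greater bias and test for it.

She should compute (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win) from each participant's block accuracies, compare block types with adjustment for block number, and show all four conditions. Any increase could reflect either weaker perceived control or greater caution, so the draft should leave the cause open.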